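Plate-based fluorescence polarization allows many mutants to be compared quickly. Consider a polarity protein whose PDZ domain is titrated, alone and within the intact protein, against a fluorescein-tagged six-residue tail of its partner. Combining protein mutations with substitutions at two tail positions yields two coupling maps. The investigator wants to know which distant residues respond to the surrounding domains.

The tracer is a labeled fragment, and every coupling belongs to the complex it forms. A longer tracer of similar affinity may abolish distal couplings, even those seen at both positions, and make the maps more alike. Before assigning any to surrounding domains, repeat the cycles in both constructs with a natively extended tracer. At each length, subtract isolated-domain from intact-protein couplings. Interpret differences that persist beyond error, and call the rest tracer-specific. How often this happens is poorly established, so test it directly.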